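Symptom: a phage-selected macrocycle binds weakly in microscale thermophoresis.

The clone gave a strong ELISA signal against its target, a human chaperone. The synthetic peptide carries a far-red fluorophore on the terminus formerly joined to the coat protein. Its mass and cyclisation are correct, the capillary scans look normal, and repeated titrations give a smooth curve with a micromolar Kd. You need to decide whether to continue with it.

**Action:** Test the peptide without that fluorophore before abandoning it. Thermophoresis here reports the conjugate's affinity. Dyes differ chemically from coat proteins, so even the former fusion site can be a position where labelling makes a nanomolar binder seem micromolar.

Move the dye to the opposite terminus, change nothing else, and repeat. A shift far exceeding replicate variation implicates labelling. Settle the matter by measuring unlabelled peptide with surface plasmon resonance, and stop work only if that is also weak. Evidence is scant on how often this occurs, and neither terminus is reliably safe.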